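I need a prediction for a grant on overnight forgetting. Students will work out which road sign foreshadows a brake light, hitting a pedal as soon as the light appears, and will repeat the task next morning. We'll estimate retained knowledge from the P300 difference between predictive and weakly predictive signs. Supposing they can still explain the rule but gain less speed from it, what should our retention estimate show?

It could suggest forgetting despite intact knowledge, as this enhancement probably tracks cue use. Labs disagree, so check both sessions.

Within students who state the rule, compare signs on trials with pedal times under 5 ms apart, and compare the fastest and slowest thirds of predictive-sign trials. Trust a disappearance after matching only if equally small unmatched sets from those students keep the effect under the same test.

If they do, matching clearly shrinks it, and fast trials show larger P300s, base retention on the students' explanations.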